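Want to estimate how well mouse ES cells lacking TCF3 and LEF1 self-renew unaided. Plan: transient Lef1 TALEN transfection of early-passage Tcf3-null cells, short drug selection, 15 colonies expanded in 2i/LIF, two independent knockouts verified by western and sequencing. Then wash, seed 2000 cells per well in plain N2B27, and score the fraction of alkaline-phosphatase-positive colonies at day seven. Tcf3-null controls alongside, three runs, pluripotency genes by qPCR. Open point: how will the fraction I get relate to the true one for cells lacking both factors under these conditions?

The score is the share of colonies that remain alkaline-phosphatase-positive after seven days without inhibitors or LIF. It will represent the double-null genotype provided the two clones are typical of it.

Could editing and cloning have produced transformed cells that resist differentiation for some other reason? That would need a rare change to arise or be enriched in both independent clones. The starting cells are early passage, TALEN expression is transient, and the brief drug treatment selects for transfection. Expansion is in 2i/LIF, where ordinary ES cells already self-renew efficiently, so there is little advantage in becoming independent of those factors. The cells first meet plain N2B27 in the assay itself, and one week gives a new variant no realistic chance to account for many separate colonies. Anything inherited from the parental line is shared with the Tcf3-null control, and an oddity in one clone would show up as disagreement between the two. Transformation is therefore too unlikely to warrant discounting the result.

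The remaining uncertainty is ordinary scatter. With roughly 200 colonies scored and a fraction near one half, the counting standard error would be about 3.5 percentage points, and variation between runs may be larger. Report each clone separately, with its mean and spread over the three runs, beside the Tcf3-null value. That comparison gives the added effect of losing LEF1, and the qPCR shows whether staining is accompanied by retained pluripotency gene expression.

The measured fraction should be a fair estimate of the true day-seven fraction of undifferentiated colonies for cells lacking TCF3 and LEF1 at this density in N2B27. Expect it to match within experimental scatter, with no correction needed for how the lines were made.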